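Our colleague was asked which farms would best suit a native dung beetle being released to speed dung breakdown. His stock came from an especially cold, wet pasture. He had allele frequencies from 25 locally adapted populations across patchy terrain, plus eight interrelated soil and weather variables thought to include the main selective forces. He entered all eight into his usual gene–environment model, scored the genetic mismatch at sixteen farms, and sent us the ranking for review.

The ranking should be recalculated before any beetles are moved, because all eight effects were estimated together. Twenty-five populations offer little information for deciding which of several correlated variables explains an allele's distribution. Errors in that division get squared in the score and probably penalize some farms far more than others. Even ignoring the genetics can work better. Estimating each effect alone repeats some shared signal, but that is likely the smaller error here.

We suggest the following revision.

First, center and scale the pasture variables, and transform the farm values identically. Filter SNPs for quality and frequency only, and select K latent factors from a principal component analysis of the genetic data.

Next comes the essential change, which is to fit eight single-variable latent factor mixed models. In LEA, with frequency matrix Y and scaled environments X, this line fits them and stacks their effects:

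`B <- sapply(1:8, function(k) lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)`

Then subtract the source environment from each farm's environment to obtain d. The geometric genomic offset is `mean((B %*% d)^2)`. This preserves the cross terms that would vanish if eight individual offsets were summed. Sort the farms from lowest to highest.

Finally, test stability, as the improvement has yet to be demonstrated on real data. Rank the farms by squared Euclidean distance too, and by jointly fitting environmental principal components that explain roughly 95% of variance, projecting the farms onto those axes. Redo all three rankings without each population in turn, and mark disputed farms as uncertain. The component version deserves more consideration if the measurements prove to be only proxies for the drivers.

The revised report should present relative prospects without converting them into probabilities. Large releases may establish almost everywhere while still differing in growth, and small ones may suffer inbreeding depression that these scores omit.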